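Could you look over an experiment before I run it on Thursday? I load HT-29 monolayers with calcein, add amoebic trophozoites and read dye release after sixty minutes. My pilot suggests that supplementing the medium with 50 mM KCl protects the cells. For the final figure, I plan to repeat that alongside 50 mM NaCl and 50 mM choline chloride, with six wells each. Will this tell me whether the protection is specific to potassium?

Neither of your controls can be assumed inert, since either may stop most killing by amoebae at that dose. You could get three similar bars even if potassium is severalfold more potent.

Use Thursday's wells for dilution series instead. Halve each salt repeatedly from 50 mM down to roughly 1.5 mM, and keep unsupplemented wells as your reference. Add a potassium sulfate series at half those molarities. Then estimate each half-inhibitory concentration (IC50) with its confidence interval. You have evidence of selectivity if the two potassium salts agree per potassium ion and both controls need clearly higher concentrations.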